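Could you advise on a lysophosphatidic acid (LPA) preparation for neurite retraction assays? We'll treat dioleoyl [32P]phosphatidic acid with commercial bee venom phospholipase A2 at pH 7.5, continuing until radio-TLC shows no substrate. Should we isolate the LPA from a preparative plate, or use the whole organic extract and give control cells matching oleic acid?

Leftover substrate is most people's concern, but your endpoint takes care of it. I'd look instead at the time your product spends in an active mixture, where it can become something you never planned. PCR shows the pattern, though not the chemistry: finished strands from two splice isoforms can anneal into hybrids that are mistaken for additional transcripts.

In your tube, LPA can go on to monoolein, probably because the commercial enzyme contains phosphatase. Having lost its 32P, that lipid sits unseen in the extract. Even with a single radioactive spot, you could be giving less LPA than you think, plus a lipid that oleic acid doesn't control for.

So isolate the LPA. Recheck it in hexane/diethyl ether/acetic acid (60:40:1), staining with primuline beside monoolein and oleic acid standards. Set doses from the recovered counts divided by the substrate's decay-corrected specific activity.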